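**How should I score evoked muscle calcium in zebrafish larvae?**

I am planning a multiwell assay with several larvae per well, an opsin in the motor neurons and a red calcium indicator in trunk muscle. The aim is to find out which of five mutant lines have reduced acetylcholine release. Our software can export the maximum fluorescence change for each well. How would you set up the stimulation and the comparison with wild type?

**Best answer:** Export whole traces, because the maximum could miss the lines you want. In pooled *C. elegans* under sustained stimulation, severe vesicle-loading and priming mutants can reach normal calcium peaks and differ only by declining earlier. For fish, that is a risk to check with a pilot.

Run a line with an established release defect beside two wild-type groups, in three replicates, at your normal light intensity and a dimmer one. Start with the 120 seconds of stimulation used for worms, provided your larvae tolerate it. Subtract baseline and any fluorescence offset from the stimulus light. Then compare both raw peaks and N(t) = ΔF(t)/ΔF(peak).

Equal peaks with a reproducibly earlier decline mean that the maximum misses the defect. Peaks that separate only in dim light suggest that the stronger stimulus was hiding it. If the decline stays within wild-type scatter, it cannot score that line.

Even in worms, some priming mutants show no early decline. Screen with whichever readout exposes your control, and send lines that look normal for synaptic recordings before clearing them.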